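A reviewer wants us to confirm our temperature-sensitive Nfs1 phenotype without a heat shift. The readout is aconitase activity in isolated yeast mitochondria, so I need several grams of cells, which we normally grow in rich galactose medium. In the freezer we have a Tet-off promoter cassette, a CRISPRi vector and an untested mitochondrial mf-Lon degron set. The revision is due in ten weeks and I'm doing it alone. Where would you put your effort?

Put it into Tet-off, which works in rich galactose and scales cheaply to litres. CRISPRi needs guide screening. At least in ade2 strains, mf-Lon degrades its targets only once adenine runs low and growth slows, so you'd need to switch to low-adenine synthetic medium, which could itself affect aconitase.

Replace the NFS1 promoter in weeks one to three, making sure the strain has the transactivator. Then pilot 5 to 10 µg/ml doxycycline, sampling over 8 to 24 hours while keeping cultures in log phase. Choose the earliest point with Nfs1 well depleted, before growth collapses. Two litres per condition should give enough cells, with time for three replicates.

Include untreated cells and the doxycycline-treated parent, normalise aconitase to malate dehydrogenase, blot for Aco1, and check petite frequency.

If repression is inadequate by week five, try CRISPRi with three or four guides, ordered now.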